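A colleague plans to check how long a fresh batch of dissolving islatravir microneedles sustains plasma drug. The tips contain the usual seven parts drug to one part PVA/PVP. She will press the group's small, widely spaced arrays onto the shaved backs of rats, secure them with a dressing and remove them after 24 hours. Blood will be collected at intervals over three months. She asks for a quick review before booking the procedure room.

The point worth a moment's thought is the removal time, since these tips are mostly poorly soluble drug. When the formulation is made into large, dense patches and thumb-pressed onto the abdomen of living minipigs, it can take two days or more to dissolve. Taking those patches off after a day removes most of the dose, which is why they are worn for 48 hours.

Her experiment, however, uses small, widely spaced arrays in rats. In that combination the tips deposit within the 24 hours and give detectable drug for months. She is using the wear time in the very species and patch format for which it is established, so nothing is being borrowed from another model. A second day would keep the animals in dressings longer without solving any problem, and a separate pilot comparing removal times is unnecessary.

Three months of sampling also suits the length of exposure expected. The plan is sound, and she should book the room and remove the patches at 24 hours as written.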